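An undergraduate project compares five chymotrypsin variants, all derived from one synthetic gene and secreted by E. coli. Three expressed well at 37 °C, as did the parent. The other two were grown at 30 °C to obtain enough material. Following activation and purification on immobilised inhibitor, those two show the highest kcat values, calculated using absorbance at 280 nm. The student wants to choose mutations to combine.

**1. Why might the winners be misleading?** They alone were grown cooler. Expression temperature, like codon usage, can change apparent kcat severalfold with no mutation involved.

**2. Shouldn't the inhibitor step equalise quality?** No. Sluggish molecules may bind too, and they add to the absorbance.

**3. What should the student do before choosing?** Keep the shared gene background and remake everything at one temperature, scaling up weak producers. Trust only differences exceeding the variation between separate preparations. Since the effect's generality is uncertain, also make the parent at both temperatures to gauge it.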